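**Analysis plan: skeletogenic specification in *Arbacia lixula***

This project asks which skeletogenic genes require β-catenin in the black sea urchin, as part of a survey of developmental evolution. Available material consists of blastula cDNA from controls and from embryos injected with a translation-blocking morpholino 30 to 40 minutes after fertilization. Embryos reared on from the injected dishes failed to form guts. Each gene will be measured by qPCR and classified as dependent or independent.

Unchanged genes in the existing samples will be scored as inconclusive, whatever the morphology, because β-catenin made before injection persists. In *Paracentrotus lividus*, some 20 minutes of translation activates skeletogenic genes even in embryos that become animalized.

Classification will instead rest on eggs injected before fertilization, compared with controls and siblings injected afterward. Genes reduced more than twofold only by the earlier treatment will count as dependent, with brief production sufficient. The interval may differ in *Arbacia*, so we will calibrate it with staggered blocks at our culture temperature.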